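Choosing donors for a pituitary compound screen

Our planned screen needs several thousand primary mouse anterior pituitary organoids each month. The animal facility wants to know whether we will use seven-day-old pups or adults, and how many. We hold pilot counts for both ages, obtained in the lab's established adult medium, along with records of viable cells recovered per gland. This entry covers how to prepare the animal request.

1. Repeat the pilot in two media before choosing donors. Factor-rich adult medium suppresses neonatal organoid formation, so the existing counts could greatly overstate the number of pups needed.
2. Make reduced medium from supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin at our usual doses, since neonatal cells need all four. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
3. Divide at least three independent preparations per age between reduced and complete medium, so each serves as its own control. Seed 10,000 cells per Matrigel dome, feed alike and count before passaging.
4. Check that neonatal yield rises many times over while adult yield holds, because an adult decline would exaggerate the pups' advantage. Evidence for the recipe is limited, so this check matters.
5. Confirm identity by staining. Organoids should be SOX2-positive and hormone-negative.
6. For each age and medium, calculate donors = organoids needed ÷ (organoids per cell seeded × cells recovered per gland). This allows for the smaller neonatal gland. Choose donor age and screening medium together.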